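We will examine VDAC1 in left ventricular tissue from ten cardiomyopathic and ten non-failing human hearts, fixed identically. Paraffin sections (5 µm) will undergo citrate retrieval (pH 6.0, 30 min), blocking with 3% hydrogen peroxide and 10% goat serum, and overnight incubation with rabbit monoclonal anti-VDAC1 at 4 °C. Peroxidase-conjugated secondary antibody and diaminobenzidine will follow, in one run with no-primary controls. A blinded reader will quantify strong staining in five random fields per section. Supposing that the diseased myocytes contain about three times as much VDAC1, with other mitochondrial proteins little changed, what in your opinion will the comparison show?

VDAC1 is abundant in cardiac mitochondria, so both groups should show granular cytoplasmic staining, and the comparison depends on how well intensity follows the extra protein.

One concern is that the antibody also binds VDAC2 or VDAC3, which a no-primary control cannot reveal. Since other mitochondrial proteins change little, such binding would add a similar background to both groups. Even if half the normal signal came from other isoforms, tripling VDAC1 would double the total. Hiding the difference would require off-target binding to dominate, which is unlikely for a monoclonal selected against VDAC1.

Another concern is that diaminobenzidine saturates. If normal myocytes were already maximally brown, extra antigen would be invisible. That would require marked overstaining, which is readily seen and avoided by ordinary antibody titration. Milder compression would narrow the difference while preserving its direction.

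The cardiomyopathic hearts should therefore show clearly more strong VDAC1 staining in their myocytes than the non-failing hearts, perhaps with some overlap between individuals, while the no-primary controls remain essentially blank apart from any native pigment. The measured ratio need not be three, because the area above an intensity threshold is not proportional to protein amount.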